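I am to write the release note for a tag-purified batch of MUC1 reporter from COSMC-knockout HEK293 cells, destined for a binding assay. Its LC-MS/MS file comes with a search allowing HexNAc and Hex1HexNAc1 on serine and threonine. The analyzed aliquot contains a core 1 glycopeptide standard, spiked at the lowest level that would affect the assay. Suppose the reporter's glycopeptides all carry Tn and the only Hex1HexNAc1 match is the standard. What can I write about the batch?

My first question is whether this negative could have come out positive. I would distrust one that rested on the genotype, a peanut agglutinin ELISA and a Tn-only search. Minor glycopeptides assigned as core 1 turn up by MS on a MUC1 reporter from COSMC-knockout HEK293 cells engineered for core 3, and that ELISA seems to overlook them. Findings vary from lab to lab, so a batch needs its own check.

This file already supplies that check. Purification by the tag means that no lectin selected for Tn. Hex1HexNAc1 was allowed, so the software was able to report core 1. Above all, it did report the standard, at the very level we care about. There is no candidate on the reporter to localize to a residue.

Remaking the protein in a C1GALT1 knockout and verifying it by MS would be an option if core 1 had to be absent altogether, but our requirement is a stated level. I will write "No core 1 detected down to the level of the spiked standard," give that level and release the batch.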